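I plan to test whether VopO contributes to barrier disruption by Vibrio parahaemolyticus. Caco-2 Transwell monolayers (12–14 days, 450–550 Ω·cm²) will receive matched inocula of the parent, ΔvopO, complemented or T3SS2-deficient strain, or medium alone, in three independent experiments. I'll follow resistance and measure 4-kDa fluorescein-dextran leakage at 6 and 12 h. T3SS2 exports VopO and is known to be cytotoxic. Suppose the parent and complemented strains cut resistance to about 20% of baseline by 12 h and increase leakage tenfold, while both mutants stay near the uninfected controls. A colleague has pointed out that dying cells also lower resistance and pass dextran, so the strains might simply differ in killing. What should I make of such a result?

Dying cells can certainly lower resistance and pass dextran, and even a small area of lost epithelium could produce changes this large. For killing to explain the pattern, however, it would have to disappear when vopO is deleted and return with complementation. It would then be a route by which VopO disrupts the barrier, leaving its contribution intact. Killing independent of VopO cannot account for the difference, because ΔvopO retains the other toxins and effectors yet leaves the monolayer near control values.

A second possibility is that the deletion disturbs neighbouring secretion genes or introduces an unrelated growth defect. Either would need to be severe to abolish the phenotype, and restoring vopO alone would not be expected to correct it. Full complementation makes both unlikely.

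The result would therefore show that VopO is required for most of the T3SS2-dependent barrier disruption in these monolayers over 12 h, with resistance and dextran flux in agreement. The colleague's point concerns the mechanism. LDH release and junctional staining at 6 and 12 h would be needed to claim that VopO opens junctions between living cells, but the conclusion that it contributes to barrier disruption stands without them.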